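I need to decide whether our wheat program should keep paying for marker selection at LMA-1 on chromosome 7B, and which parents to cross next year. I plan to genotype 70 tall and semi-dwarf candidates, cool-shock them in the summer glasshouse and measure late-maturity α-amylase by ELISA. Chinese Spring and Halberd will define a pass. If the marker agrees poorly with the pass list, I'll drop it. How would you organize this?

Your pass list will come from two measurements, the candidate's and the standards', and the season can move both. A summer shock can yield more amylase than a winter one, rearrange the candidates and induce even Chinese Spring and Halberd. Susceptible parents could then pass a raised cutoff, making a useful marker look uninformative. The effect is established for glasshouse screens at a single site. Since outcomes vary by laboratory, settle your controls before judging the marker.

Start with about four pots each of the two standards, Hartog, Janz and a susceptible semi-dwarf. Send half of their tillers through the shock with the candidates, hold the rest back, and assay both sets. Do this in every run.

Next, look at the standards that were held back. High values there mean you should investigate sprouting, other stress or assay background before continuing.

Then turn to the shocked set. Low standards and a high susceptible control let you keep your definition of a pass. If both are low, run the screen again. If the standards have clearly risen, exclude them. The first alternative to try is a cutoff from shocked Hartog and Janz, two resistant semi-dwarfs that screeners generally find stay low. Adopt it only when they remain near their unshocked levels and the susceptible control is high.

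Now review the failures. This stricter cutoff could exclude parents as good as your tall standards, and working experience is that summer results translate poorly to the field. Regrow failing tall candidates without a shock, which susceptible tall wheats do not need in order to express the enzyme.

Finally, compare the average readings of the allele groups. Lines with resistant 7B alleles still average lowest after a summer shock, so some positive carriers are no reason to abandon selection. Keep funding the marker, and cross carriers that pass either the checked screen or, for tall candidates, the unshocked retest.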